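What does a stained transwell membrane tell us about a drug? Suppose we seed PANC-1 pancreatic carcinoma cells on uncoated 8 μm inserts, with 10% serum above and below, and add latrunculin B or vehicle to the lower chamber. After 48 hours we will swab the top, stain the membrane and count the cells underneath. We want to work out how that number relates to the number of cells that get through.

Follow a cell through a pore. It either stays on the underside or lets go, and then it settles or floats. Leaving aside division and death,

crossed = underside + floor + floating.

Staining the membrane measures only the first term. In long assays with serum on both sides, PANC-1 cells do drop off, and latrunculin B raises the number on the floor. Disrupting actin weakens anchoring, so more of the cells that cross let go. When arrivals and departures rise together, the underside stays flat, so an unchanged count cannot establish that the drug does nothing.

The second term must therefore be measured. This leaves out floating cells, and real floor counts also reflect survival and growth, so a rise alone does not prove weaker anchoring.

Keep the lower plate when you stain the inserts. Remove its medium, fix the floor with 70% ethanol, wash twice with PBS, and count eight random fields at 100×. Judge latrunculin B against vehicle on both floor and underside counts, across three independent experiments.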